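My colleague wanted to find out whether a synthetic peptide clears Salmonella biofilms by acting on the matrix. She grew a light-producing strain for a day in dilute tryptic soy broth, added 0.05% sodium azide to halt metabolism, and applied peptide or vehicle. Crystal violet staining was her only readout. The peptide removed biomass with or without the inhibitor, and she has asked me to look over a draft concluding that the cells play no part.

Borrowing the preservative dose is common, but it probably left these cells active, so either mechanism could explain her plates. Silencing such a biofilm can take about 6% (w/v) azide for two hours, over a hundred times her concentration.

As that estimate has little breadth of evidence, she should titrate from 0.5 to 10% against azide-free wells, measuring luminescence at 15-minute intervals. The right treatment is the least that sustains background for the full experiment. She must weigh these potentially lethal amounts in a hood and wash before acidic staining steps.

She should then give pretreated films peptide or vehicle for two and four hours, keeping full-strength azide in half and withdrawing it from the rest. A companion plate should confirm suppression, and azide alone should leave biomass intact. Each blank-corrected peptide absorbance is divided by that of its own vehicle control.

Her draft gains support if silenced films still disperse. If dispersal disappears and then returns on withdrawal, that decisive control favours the opposite conclusion.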